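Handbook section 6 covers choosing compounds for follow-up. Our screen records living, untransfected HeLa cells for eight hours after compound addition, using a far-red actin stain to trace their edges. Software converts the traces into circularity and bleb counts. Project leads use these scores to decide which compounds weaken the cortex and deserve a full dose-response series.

Most people first reach for SiR-actin plus verapamil, but together they can make HeLa cells bleb within an hour, corrupting the shortlist. Even alone, 100 nM can do so within six hours.

1. Use 0.5–1 µM SiR-XActin, because its weaker binding disturbs actin less.
2. Omit verapamil, which is unnecessary.
3. Allow two hours at 37°C for labelling.
4. Keep probe in all media, including compound dilutions, because it washes out.
5. Before ranking, compare stained and solvent-only wells in transmitted light for ten hours, because the supporting evidence is mostly qualitative.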